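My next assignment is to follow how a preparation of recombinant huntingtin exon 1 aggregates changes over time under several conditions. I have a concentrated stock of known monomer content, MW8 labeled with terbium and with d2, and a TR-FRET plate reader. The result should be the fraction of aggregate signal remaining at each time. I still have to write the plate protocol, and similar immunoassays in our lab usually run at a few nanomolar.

Habit tells me to dilute heavily to avoid antigen excess. Here that would probably give me a plate of blanks, since MW8/MW8 TR-FRET works from roughly 40 nM to a few micromolar in monomer equivalents. The same pair reaches picomolar levels only in washed electrochemiluminescence. A likely reason is that FRET requires two closely bound antibodies and is read with unbound label still present.

1. I will aim for about 500 nM in the well. Multiplying that by the smallest fraction I need to measure must leave several times the detection limit. For one fifth remaining, I would prefer about 1 µM.

2. I will scale the antibodies by well volume divided by 6 µl, starting from 1 ng MW8-terbium and 10 ng MW8-d2. For 20 µl, that is 3.3 ng and 33 ng.

3. I will resuspend the stock and dilute it to twice the target in buffer with albumin and Tween-20. Then I will combine 10 µl with 10 µl of antibody mix, incubate for one hour at room temperature, and read at 665 and 615 nm.

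4. Before committing samples, I will titrate twofold from a few micromolar to about 20 nM alongside replicate blanks. My detection limit is the concentration giving the blank mean plus three standard deviations, and my working point should lie high in the proportional region. Signal near blank calls for more sample, whereas signal that rises on dilution suggests a hook.

5. I will include uncleaved fusion protein and cleaved Q16 to check that the response is specific to aggregates.

6. If samples cannot stay well above the limit, I will switch to electrochemiluminescence and dilute below about 1 nM, where unaggregated protein can begin to register.

The evidence behind these figures is thin. Labeling, reader and aggregate structure may move them, and they do not locate the hook, so my own titration decides.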